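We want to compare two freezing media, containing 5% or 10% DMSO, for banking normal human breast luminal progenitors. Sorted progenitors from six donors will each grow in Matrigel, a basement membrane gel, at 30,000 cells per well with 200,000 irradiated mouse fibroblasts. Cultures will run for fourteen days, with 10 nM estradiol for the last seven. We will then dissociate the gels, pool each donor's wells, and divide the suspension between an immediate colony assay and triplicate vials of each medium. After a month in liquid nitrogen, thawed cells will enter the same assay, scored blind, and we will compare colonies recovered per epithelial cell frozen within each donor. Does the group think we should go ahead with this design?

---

The comparison depends on having progenitors left to freeze after fourteen days. Some will differentiate in Matrigel, and estradiol may shift the mixture of cells, so a low colony yield is a risk. However, basement membrane gel with fibroblast support is a suitable setting for maintaining these cells. You also start with 30,000 per well and pool the wells, so even if only a few percent of that number formed colonies, each well would supply hundreds. Your immediate assay will show how much activity each donor had before freezing.

The fibroblasts could look like a bigger problem, since they initially outnumber the human cells almost seven to one. Irradiation prevents them from forming colonies, though, and your denominator is epithelial cells. Even if leftover feeders inflated that count, both media receive the same suspension. The error would multiply both recoveries by the same factor and cancel in their ratio.

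Dissociation could also leave cells fragile or clumped, changing how well they tolerate freezing. Again, this happens before the split, so neither medium starts with better material. If one concentration protects freshly dissociated cells better, that is part of what you want to learn for banking. Counting colonies per cell frozen also captures both outright cell loss and survivors that can no longer grow, whereas counting per viable thawed cell could hide the first.

That leaves the question of whether six donors are enough. Colony frequency varies considerably between people, but comparing within each donor removes much of that variation, and triplicate vials average down handling noise. You have six independent comparisons, which can reveal a sizeable, consistent advantage, although a slight one may remain unresolved. That is reasonable for choosing between two conventional DMSO concentrations.

I am fairly confident that none of these risks would distort your choice of medium. The shared suspension, fresh baseline and blind scoring make this a fair test of recovery from these cultures, so go ahead as planned.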